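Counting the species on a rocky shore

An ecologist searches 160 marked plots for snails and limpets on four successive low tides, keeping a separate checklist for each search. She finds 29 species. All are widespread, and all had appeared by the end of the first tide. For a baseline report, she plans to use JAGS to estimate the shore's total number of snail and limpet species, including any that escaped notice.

Assess completeness before interpreting convergence in a data-augmented occupancy model. Using pilot community distributions of occupancy ψ and detectability p, average the chance of missing a species, [1 − ψ(1 − (1 − p)^4)]^160. Under a Beta(0.001, 1) inclusion prior in JAGS, values near zero warn of sluggish inclusion indicators and richness R-hat anywhere from 1.5 to infinity. Sparse surveys usually mix better, although their estimates are wide and often inflated. Because lengthening the run may fail, start the indicators differently across chains, examine each richness trace, check hyperparameters separately and disclose persistent sticking.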